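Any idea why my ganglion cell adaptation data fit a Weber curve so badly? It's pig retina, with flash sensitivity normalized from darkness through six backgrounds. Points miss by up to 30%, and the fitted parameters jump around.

My first suspect is the fitting. On linear axes, points near darkness dominate, so bright backgrounds can miss badly in percentage terms. Fit log(S/Sdark) = log(A) - log(1 + I/I0) to each cell, with I0 and the amplitude A free, since a noisy or biased dark reference shifts everything.

Then check the residuals. A consistent bend suggests a non-Weber slope, common in ganglion cells, so try an exponent shared across cells. If I0 still wanders, your backgrounds may not bracket it, and you want a decade or more on each side. Misses that track recording time suggest drift, which repeating one dim background will reveal. Check any dark repeats against that before trusting them, since dark gain depends on light history in primate On parasols, though pig may differ.

Patternless misses may be fine, as 30% is only about 0.1 to 0.15 log units. Compare that with your repeat variability.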